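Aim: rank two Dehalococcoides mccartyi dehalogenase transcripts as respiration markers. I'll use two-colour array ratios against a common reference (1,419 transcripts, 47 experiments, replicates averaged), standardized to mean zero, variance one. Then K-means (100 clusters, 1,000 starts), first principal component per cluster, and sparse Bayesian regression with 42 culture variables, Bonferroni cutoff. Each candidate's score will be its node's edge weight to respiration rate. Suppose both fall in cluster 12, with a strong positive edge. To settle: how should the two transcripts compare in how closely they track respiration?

The score belongs to the node, and the node is the first principal component of the whole cluster. With 1,419 transcripts in 100 clusters, an average node summarizes about 14 transcripts. The regression sees only that summary, so both candidates inherit the same edge weight and tie by construction.

That tie does not mean they track respiration equally well. Cluster members can differ considerably, and one could follow respiration closely while the other also responds to electron acceptor or stress. Loadings would not settle it, because they measure agreement with the cluster's main pattern. Standardization has also removed response size, which matters for a practical marker.

I should return to the individual log ratios, regress each against respiration rate across the 47 experiments, and compare cross-validated prediction errors, bootstrapping experiments to get an interval on the difference. The unstandardized slopes will show which responds more strongly.

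The edge supports cluster 12 as a group associated with respiration, but this analysis cannot say which of the two transcripts tracks it more closely.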